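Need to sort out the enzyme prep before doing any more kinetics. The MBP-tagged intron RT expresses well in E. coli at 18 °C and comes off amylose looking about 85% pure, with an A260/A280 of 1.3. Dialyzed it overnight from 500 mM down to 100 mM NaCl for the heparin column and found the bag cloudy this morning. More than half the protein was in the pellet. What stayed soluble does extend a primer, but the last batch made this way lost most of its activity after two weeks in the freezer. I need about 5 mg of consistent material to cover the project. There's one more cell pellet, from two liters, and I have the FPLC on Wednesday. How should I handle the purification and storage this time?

Skip the low-salt dialysis and remove the nucleic acid early. These RTs often aggregate at low salt, and an A260/A280 of 1.3 indicates substantial bound nucleic acid, which also interferes with heparin binding and kinetics.

Lyse cold in 20 mM Tris pH 7.5, 500 mM NaCl, 10% glycerol and 1 mM DTT with protease inhibitors. Slowly add neutralized polyethyleneimine to about 0.2%, checking on a small sample that the RT stays soluble, then spin. Load onto amylose, wash with ten column volumes at 1.5 M NaCl, return to 500 mM and elute with 10 mM maltose. Leave the MBP on, as it helps solubility.

On Tuesday, test aliquots at 200, 250 and 300 mM NaCl for precipitation. On Wednesday, dilute to the lowest safe salt immediately before loading heparin, then run a gradient to 1.5 M. Aim for an A260/A280 near 0.6. If it won't bind, use size exclusion in 500 mM salt.

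Pool the active fractions and dialyze into buffer containing 500 mM NaCl, 1 mM DTT and 50% glycerol, aiming for 1 to 2 mg/mL. Flash-freeze small aliquots for −80 °C storage, and match salt carryover across assays.

Two liters could well give 5 mg, but process half first as insurance. Combine the good preps before freezing, and measure the active fraction now and after two weeks.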